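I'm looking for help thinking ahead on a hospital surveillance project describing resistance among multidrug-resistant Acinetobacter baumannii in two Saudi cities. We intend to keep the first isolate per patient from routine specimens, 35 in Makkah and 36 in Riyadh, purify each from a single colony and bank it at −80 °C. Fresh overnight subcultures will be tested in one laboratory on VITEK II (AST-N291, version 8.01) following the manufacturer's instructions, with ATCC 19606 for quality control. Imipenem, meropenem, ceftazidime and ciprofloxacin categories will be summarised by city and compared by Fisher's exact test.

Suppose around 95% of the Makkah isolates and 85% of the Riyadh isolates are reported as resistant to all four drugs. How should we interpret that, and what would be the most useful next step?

Those percentages correspond to about 33 of 35 isolates in Makkah and 31 of 36 in Riyadh, leaving only two and five that are not resistant to all four drugs. The question is whether handling could create either the high prevalence or the gap.

Picking one colony can miss a mixed population, while freezing in cryoprotectant and subculturing without antibiotic can occasionally allow plasmid loss. However, ciprofloxacin resistance is mainly chromosomal, as is much ceftazidime resistance, and carbapenemase genes usually survive such brief handling. Overnight growth removes residual cryoprotectant and allows recovery from freezing. The saline, tubes and cards have no expected effect on these four drugs that would shift categories, and both collections receive the same treatment.

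The instrument could miscall an isolate near a breakpoint, and two or three errors could erase the gap. Overturning the overall picture would take many more, which is unlikely because resistance to these drugs is usually well above the breakpoints. The familiar VITEK difficulties with Acinetobacter chiefly concern other agents, such as colistin, tigecycline and amikacin.

Selection sets the main limit on interpretation. Isolates chosen for multidrug resistance will often resist these drugs, so the percentages cannot describe all A. baumannii in either city.

The result should be read as very common resistance to all four drugs among multidrug-resistant isolates in both cities, with no demonstrated difference. Fisher's exact test gives a two-sided p of roughly 0.4, and the difference of about eight percentage points has a rough 95% interval of −7 to +24, so equivalence is not shown either. The most useful next step is to sequence the banked isolates for lineage and carbapenemase genes, especially the OXA-23 type, to learn whether one shared clone or several lineages account for the resistance.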